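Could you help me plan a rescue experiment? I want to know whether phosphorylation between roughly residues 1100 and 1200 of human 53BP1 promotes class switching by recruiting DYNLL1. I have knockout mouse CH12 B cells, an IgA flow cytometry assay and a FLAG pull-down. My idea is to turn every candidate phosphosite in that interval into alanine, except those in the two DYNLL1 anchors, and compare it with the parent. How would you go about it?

DYNLL1 holds a strand of about eight residues, so its binding site extends beyond the three-residue anchor you plan to protect. Your design would change Ser-1148, five residues upstream of the first anchor. Alanine there modestly reduces binding and adds to the loss from changing Thr-1171 in the second anchor, probably through direct damage to the sites. Weaker binding in your mutant therefore wouldn't establish a role for a kinase.

1. Draw both predicted footprints, allowing the anchor, at least five residues before it and a small margin after it.
2. Make single and combined substitutions at candidate sites inside them, including Ser-1148 and Thr-1171. As a nonbinding control, change all three residues of both anchors to alanine.
3. Capture the parent and each variant, and divide the beads between phosphatase and mock treatment. Confirm complete dephosphorylation, then measure DYNLL1 binding per unit of bait, looking for partial losses.
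4. Compare like with like. If a mutant binds less than the parent after both are dephosphorylated, the residue itself matters. If the parent sinks to the mutant's level and the mutant stays put, phosphate at that site probably matters.
5. If a flanking change reduces binding, first try a multi-site construct that preserves both footprints. Their edges are estimates, so verify normal binding. It won't test the sites you preserved.
6. Measure IgA switching at matched expression. Expect even the nonbinding control to retain roughly half of normal switching, and don't assume the Ser-1148 change alone will impair it. Keep the oligomerization domain intact, because disabling it abolishes switching by itself.

If the multi-site construct binds and switches normally, call its mutated sites dispensable for those readouts in that backbone. If any construct loses both, work through its footprint substitutions before crediting phosphorylation.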